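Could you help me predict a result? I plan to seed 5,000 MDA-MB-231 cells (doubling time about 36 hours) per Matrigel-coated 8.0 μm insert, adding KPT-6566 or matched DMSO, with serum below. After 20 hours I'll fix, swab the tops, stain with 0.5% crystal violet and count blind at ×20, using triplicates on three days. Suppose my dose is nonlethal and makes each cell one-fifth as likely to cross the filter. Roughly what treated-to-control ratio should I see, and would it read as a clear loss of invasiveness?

I'll start with the arithmetic. If both inserts receive the same number of viable cells and each treated cell is one-fifth as likely to cross, the underside counts should be in a ratio of about 0.2. Coating, swabbing and staining losses should affect both arms proportionally, so I expect them to cancel.

What might not cancel is cell division, because KPT-6566 could slow growth without killing anything. With a 36-hour doubling time, controls can expand by at most about 1.5-fold in 20 hours, and probably by less after trypsinisation and with serum only below. Even if the drug stopped division immediately and completely, that alone would give a ratio no lower than about 0.68. Combined with your invasion effect, it would move 0.2 to about 0.14. To explain a fivefold difference by growth alone, controls would have to double roughly every nine hours while treated cells stood still, so I can dismiss that explanation.

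I also wonder whether 5,000 cells leaves enough to count. Assuming a 24-well insert and, as a rough guess, 5 to 10% crossing, I get 250 to 500 cells per control membrane and 50 to 100 per treated membrane. That could mean only a few treated cells per ×20 field, but summing many fields or counting the whole membrane would readily resolve a fivefold difference across nine inserts per arm.

I would therefore expect a treated-to-control ratio of roughly 0.2, perhaps as low as 0.14 if the drug also arrests growth. That is a reduction of about 80 to 85%, and it would read as a clear loss of invasiveness in this assay.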